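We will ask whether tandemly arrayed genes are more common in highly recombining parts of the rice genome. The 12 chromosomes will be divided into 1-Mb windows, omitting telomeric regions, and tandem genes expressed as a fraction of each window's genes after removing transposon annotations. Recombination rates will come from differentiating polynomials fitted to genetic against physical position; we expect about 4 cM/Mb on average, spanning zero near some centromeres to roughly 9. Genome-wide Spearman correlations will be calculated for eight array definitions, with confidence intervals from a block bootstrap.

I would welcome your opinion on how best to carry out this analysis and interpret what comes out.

Let's start with what the curve fitting assumes. It grew up on organisms such as Drosophila, with well-ordered markers and recombination varying smoothly over megabases. Rice has dense maps, a good assembly and broad centromeric suppression, so it qualifies. Polynomials misbehave at the ends, which we omit, and blur local troughs, but errors of roughly 1 cM/Mb would hardly scramble ranks spanning zero to 9.

Unlike flies, rice mostly selfs. That reduces effective recombination, but broadly across the genome, so our ranking of windows should survive.

Could we just be counting genes? Using fractions and removing transposon annotations deals with most of that. Gene-poor windows will be noisier, but with roughly 350 windows, a few should not dominate.

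So we can go ahead as planned. We should inspect each fit, set slightly negative rates to zero, and use bootstrap blocks several megabases long, matching the smoothing. The eight definitions are overlapping sensitivity checks. Consistently positive correlations with intervals excluding zero would mean tandem genes are more common in highly recombining regions. Repeating without pericentromeres tells us whether that extends along the arms, although the association cannot separate greater duplication from greater retention.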